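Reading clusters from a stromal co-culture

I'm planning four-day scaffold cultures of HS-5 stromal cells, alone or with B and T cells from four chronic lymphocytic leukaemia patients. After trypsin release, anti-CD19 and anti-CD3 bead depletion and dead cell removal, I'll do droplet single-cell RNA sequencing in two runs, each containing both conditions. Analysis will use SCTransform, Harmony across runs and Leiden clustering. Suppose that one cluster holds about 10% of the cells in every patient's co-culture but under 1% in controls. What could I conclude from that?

Provided the cluster carries stromal markers, you could conclude that co-culture with patient lymphocytes reproducibly induces or expands an HS-5 transcriptional state that is rare in monoculture.

Could depth, cell cycle or doublets create it instead? They would have to produce a more than tenfold enrichment with every patient. Both conditions share each run, and SCTransform reduces depth effects, so sequencing differences are an unlikely cause. HS-5 cells cycle in both conditions, so an ordinary cell cycle cluster would also be well populated in controls, as would one made of stromal doublets. Stromal–lymphocyte doublets would be specific to co-culture, but reaching 10% after bead depletion would take heavy carryover in all four samples, and CD79A, CD3D and PTPRC would make it obvious during routine annotation. Harmony is correcting across runs that contain both conditions, so it has little scope to manufacture the contrast.

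The consistency across four patients therefore supports a real stromal response. The cluster's marker genes will tell you what kind, such as inflammatory signalling or matrix remodelling.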